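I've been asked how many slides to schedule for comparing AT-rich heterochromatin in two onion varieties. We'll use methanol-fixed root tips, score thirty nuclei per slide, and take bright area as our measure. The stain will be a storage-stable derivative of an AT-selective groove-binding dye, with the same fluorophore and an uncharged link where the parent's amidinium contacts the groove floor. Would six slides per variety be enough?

Any number I give assumes that brightness still marks the same DNA, although part of the dye that touches the bases has been exchanged.

Selectivity can come from attraction to the right place and exclusion from the wrong ones. When one group supplies both, deleting it moves the two kinds of site in opposite directions. They may pass each other, depending on what the remaining scaffold likes.

Here the amidinium plausibly favours the electronegative AT groove and fits badly against guanine's amino group. I'd expect at worst a dull image if selectivity merely faded. But if it flipped, I could get crisp GC-rich patches and report them as AT-rich. More slides would only make that mistake more precise.

A derivative missing its recognition group may prefer what its parent rejects. My evidence is thin, a single stabilized analog of the crosslinker colibactin, so I need a check before a schedule. I'll titrate both dyes against matched single-site duplexes, with single and double GC substitutions at the centre and flanks, in our staining buffer. I'll compare rankings within each dye below saturation, then stain sister slides to see whether the same regions light up. If both agree, I'll size the experiment from the variation between plants. Otherwise I'll schedule it around fresh parent dye.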